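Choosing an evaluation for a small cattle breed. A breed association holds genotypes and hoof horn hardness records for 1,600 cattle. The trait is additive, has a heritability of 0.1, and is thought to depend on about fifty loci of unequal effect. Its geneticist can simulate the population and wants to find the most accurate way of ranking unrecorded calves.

Defaulting to GBLUP may sacrifice accuracy, because it assigns all markers equal prior variance. A tuned random forest concentrates on large loci and can win modestly with about 50 additive QTL, especially when records are few and heritability is low. Simulate 50, 100 and 5,000 QTL, tune separately, and compare both models' correlations with true calf breeding values across about twenty shared replicates. Expect forest accuracy to fall with QTL number while GBLUP's barely moves. The crossover is known from only one simulation design, so locate it for this breed.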